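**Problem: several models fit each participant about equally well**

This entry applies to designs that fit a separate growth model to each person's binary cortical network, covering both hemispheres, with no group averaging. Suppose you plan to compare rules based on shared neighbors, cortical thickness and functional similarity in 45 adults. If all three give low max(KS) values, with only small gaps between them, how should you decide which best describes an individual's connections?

**What the scores mean.** Max(KS) takes the largest mismatch among the degree, clustering, betweenness and edge-length distributions. It does not record which node has which value. Good scores with poor placement occur in individual and whole-brain human networks, across different model formulations. Three low scores can therefore belong to three models that all misplace hubs and miss most long edges within each hemisphere. A finer parameter search on the same score does not test for this.

**Procedure**

1. For each person and fitted rule, produce 100 binary networks with that person's nodes and number of edges. Record max(KS).
2. Correlate each network's nodal degrees with the person's own, using Spearman's coefficient.
3. Sort edges into lengths below 30 mm, 30–90 mm and above 90 mm. In each band, let R be the number of real edges, G the number generated and S the number in both. Report recovery as S/R and the false fraction as (G − S)/G. Show edges within and between hemispheres separately, because some whole-brain models recover interhemispheric edges well and a pooled figure can conceal losses within a hemisphere. Keep the short band too, since a good score does not certify short edges.
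4. Fit and evaluate two baselines. One uses only distance. The other uses similarity on 20 random maps, each smoothed by five rounds of neighbor averaging. Features of this kind can tie with biological ones on max(KS).
5. For pairs of participants at the same parcellation and density, calculate max(KS), degree correlation and the Jaccard index, which is shared edges divided by edges present in either network. Compare each model with these values.

**Resolution.** Give most weight to steps 2 and 3. Placement approaching the agreement between people means the score is not hiding this failure, but be prepared for all three rules to fall short. Prefer a rule only where it places hubs and edges better than its rivals and the baselines, and report the remaining ties as equally good matches of distributions that identify no wiring rule.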